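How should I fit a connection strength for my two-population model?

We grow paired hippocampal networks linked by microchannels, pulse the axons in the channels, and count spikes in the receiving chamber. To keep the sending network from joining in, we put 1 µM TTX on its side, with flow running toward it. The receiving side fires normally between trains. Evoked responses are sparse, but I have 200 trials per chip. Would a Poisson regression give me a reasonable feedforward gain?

Record the responses again before fitting, because your gain may mostly reflect disabled axons. Upstream TTX can remove roughly nine tenths of evoked responses despite a counterflow, probably by reaching the stimulated segments. Spontaneous firing on the receiving side can look normal throughout.

Silence the sending side with CPP and CNQX, starting at 50 µM each. These block glutamate synapses and spare conduction, so seepage into the channels is tolerable.

Record a drug-free train first. Add the antagonists, keep the receiving fluid about 2 mm higher, discard 20 minutes, and repeat the train. Run a sham exchange too. Count spikes per electrode 10–300 ms after each pulse. Sending-side responses should vanish, apart from directly evoked spikes, while receiving-side responses persist. If those fade, check for antagonist leakage.

Fit your regression to these counts, allowing for overdispersion. The gain will include recurrent amplification within the receiving network. The size of the TTX loss is known from only one device design, so compare your old counts with the drug-free ones to gauge yours.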